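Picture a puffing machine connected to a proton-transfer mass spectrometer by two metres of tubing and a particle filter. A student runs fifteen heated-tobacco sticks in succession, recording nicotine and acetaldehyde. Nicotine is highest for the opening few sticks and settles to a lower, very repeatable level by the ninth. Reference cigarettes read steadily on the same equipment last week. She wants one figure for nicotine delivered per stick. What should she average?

Heated-tobacco aerosol leaves condensate in tubing and filters, and that condensate can absorb nicotine and release it slowly. Each stick adds more, so nicotine reads lower and later. This happens upstream, whichever detector you own. Her plateau may therefore be repeatably too low, and the cigarettes cannot reassure her, because they may show no such delay.

Have her subtract the acetaldehyde peak time from the nicotine peak time for every stick. On a clean path, the two should coincide. She should keep sticks from the first onward, stopping before that gap widens or the yield falls. That may leave only three or four.

For each, she integrates the background-corrected mass concentration, tail included, and multiplies by the total diluted flow at the same temperature and pressure. Then she cleans the tubing, replaces the filter and repeats, reporting the mean and spread of several short runs.

The evidence for this drift is limited, so she should test it on her instrument. Does cleaning restore both signal and timing? Do her early sticks agree with direct pad collection?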